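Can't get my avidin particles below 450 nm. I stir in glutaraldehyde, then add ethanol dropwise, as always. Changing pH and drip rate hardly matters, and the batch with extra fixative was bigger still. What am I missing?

The order of addition is the likeliest problem. Glutaraldehyde added first starts linking avidin in solution, then probably locks in growth as the ethanol arrives. That fits extra fixative giving larger particles while pH and drip rate do little.

1. Desolvate first. Start with 2 to 5 mg/mL avidin in water or dilute amine-free buffer near pH 7, well below its pI of about 10. Add ethanol until it stays opalescent, typically two to four volumes, and stir for ten minutes.
2. Size an aliquot before fixing, using the same ethanol mixture and its viscosity. If it is already large, remove residual salt and halve the protein concentration.
3. Split the batch and add dilute glutaraldehyde slowly, at a quarter, half and all of your usual dose. Stir for two hours or overnight, then quench with glycine. Growth here means bridging between particles, so use less fixative or a more dilute suspension. You can also pellet the unfixed particles, sonicate them into amine-free buffer and fix them there, away from the ethanol that crowds them together. Check protein recovery if you do, as unfixed avidin may redissolve.
4. Size again after washing. If the jump comes here, spin more gently or dialyse.

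Keep the lowest dose that survives dilution into your working buffer, and check biotin binding with HABA, since heavy fixation can reduce it. If size still won't fall, try acetone as the desolvent. It's also worth retesting pH, whose effect the early crosslinking may have masked.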